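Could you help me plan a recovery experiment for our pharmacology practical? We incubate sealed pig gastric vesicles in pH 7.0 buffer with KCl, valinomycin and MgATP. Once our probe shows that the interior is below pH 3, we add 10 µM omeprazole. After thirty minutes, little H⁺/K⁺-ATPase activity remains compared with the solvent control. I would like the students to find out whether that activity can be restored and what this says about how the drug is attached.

Use an ordinary dithiothreitol (DTT) rescue. I would hesitate if the drug had met the protein at neutral pH without acid activation, because it can then form adducts that resist reduction, probably through benzimidazole carbon 2. Your vesicles, however, are below pH 3 inside. Omeprazole accumulates there, becomes activated and reacts with cysteines facing that compartment, so the familiar disulfide is the right expectation.

1. Pellet the inhibited vesicles and resuspend them in neutral buffer without drug or ATP. Handle the solvent control identically.

2. Divide each preparation in two, adding DTT to one half and buffer to the other. Before the class, try a few DTT concentrations to find one that works within your session.

3. Take samples over time and measure potassium-stimulated ATPase activity per milligram of protein.

4. Express each result as a percentage of its matching solvent control.

Activity should rise with DTT and stay low after washing alone. The students can read that as evidence that omeprazole was attached through a disulfide, which reduction has cleaved.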